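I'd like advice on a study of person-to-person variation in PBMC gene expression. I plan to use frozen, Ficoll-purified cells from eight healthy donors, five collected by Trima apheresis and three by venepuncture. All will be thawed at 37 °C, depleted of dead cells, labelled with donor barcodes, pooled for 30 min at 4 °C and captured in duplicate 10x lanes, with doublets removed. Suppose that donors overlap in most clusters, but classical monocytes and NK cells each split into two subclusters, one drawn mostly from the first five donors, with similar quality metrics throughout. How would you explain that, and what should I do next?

The split follows your collection methods: five Trima donors against three venepuncture donors. Apheresis exposes cells to citrate, plastic surfaces and centrifugal forces, and cells recovered from the leukoreduction chamber often sit densely packed for hours before Ficoll. That gives time for transcription to change, particularly in responsive cells such as monocytes and NK cells. Freezing preserves those differences, and neither pooling nor good quality metrics rules them out.

Collection and its associated handling are therefore the likeliest explanation. Individual variation would rarely sort eight people so neatly, although you cannot formally separate the two because each donor contributed by only one method.

Compare the groups using donor-level pseudobulk counts, looking for immediate-early, stress and inflammatory genes, and check times to freezing. The decisive test is to take venous blood just before apheresis from three or four donors and run both preparations together. If each person's cells split by source, collection is responsible. For the main study, use one method throughout. With these samples, assess donor variation within each group, since batch correction could also erase real differences.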